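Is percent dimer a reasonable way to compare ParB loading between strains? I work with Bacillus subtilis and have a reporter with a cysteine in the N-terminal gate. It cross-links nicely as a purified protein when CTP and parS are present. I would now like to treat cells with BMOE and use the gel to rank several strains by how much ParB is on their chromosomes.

No, because gate closure does not track chromosome association in these cells. Much of the localized ParB apparently has an open gate, so expect near-background dimer with or without parS. Hydrolysis mutants give strong bands, but they close largely without parS and therefore overstate loading.

Keep hydrolysis intact and do ChIP-qPCR with anti-ParB serum. Measure recovery relative to input at each parS site, its flanks and a distant locus, using a strain lacking parS as your baseline. Check that ranking by imaging the fraction of fluorescent ParB in foci.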